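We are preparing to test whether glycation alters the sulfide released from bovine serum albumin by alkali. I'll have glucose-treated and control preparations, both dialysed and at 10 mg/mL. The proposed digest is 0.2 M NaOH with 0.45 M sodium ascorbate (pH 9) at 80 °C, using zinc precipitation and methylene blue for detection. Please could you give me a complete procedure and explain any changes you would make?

The main change is to remove the ascorbate. In your proposed digest it causes a large drop in sulfide recovered from albumin, and hot alkali accomplishes the release by itself.

1. Dispense 50 µL of each preparation, or 0.5 mg of protein, into replicate tubes. Use dialysis buffer for blanks.
2. Replace the NaOH with 100 µL of 0.4 M trisodium phosphate. This gives a pH 11.6 buffer at about 0.2 M final, with much the same albumin yield and a smaller spread.
3. Include 50 µL of 0.5 M SDS to guard against protein coming out of solution. It is workable, but an improvement in results is unproven.
4. Put in 15 µL of 10% zinc acetate before any heating. About four-fifths of the signal is lost if it goes in afterwards.
5. Close tightly and incubate for 45 minutes at 95 °C.
6. Let the tubes cool, then collect and wash the zinc pellets.
7. Convert their sulfide to methylene blue, correct for blanks and quantify with sulfide standards.
8. Express both groups as alkali-labile sulfur per milligram. Calling it polysulfide would overlook a possible contribution from ordinary disulfides.

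Why ascorbate has this effect is much less certain than the effect itself. A concentrated pH 9 solution may buffer the dilute NaOH. Lower pH does decrease the yield, but that doesn't establish it as the cause here. Alternatively, ascorbate or its breakdown products might consume sulfide or hinder its capture by zinc. Running tubes with and without ascorbate would show a loss without distinguishing among these explanations.

None of this changes the procedure, because leaving the reagent out avoids every one of those routes. Take both the glycated and control albumin through the phosphate digest, with zinc added first and no ascorbate.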